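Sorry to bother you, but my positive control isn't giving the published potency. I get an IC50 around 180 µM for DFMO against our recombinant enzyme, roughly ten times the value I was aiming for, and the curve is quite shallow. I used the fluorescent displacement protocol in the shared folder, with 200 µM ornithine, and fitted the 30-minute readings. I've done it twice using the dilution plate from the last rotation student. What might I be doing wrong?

Most likely it's the timing. DFMO inactivates ornithine decarboxylase progressively and ornithine protects against it, so your IC50 may be reasonable for those conditions.

1. Match the paper's preincubation and substrate concentration. Otherwise, preincubate enzyme, PLP and DFMO for 30 minutes before adding ornithine.
2. Replace the inherited plate, since dilution errors or carryover could shift and flatten the curve. Make fresh dilutions in water, allowing for the salt and hydrate mass.
3. Fit early, linear rates, because the reporter may saturate by 30 minutes and hide inhibition. Include enzyme-free DFMO wells to check for interference. If these are dim and your reporter is cucurbit[6]uril/DSMI, check whether the old plate contains DMSO, which displaces the dye even below 0.1%.

Compare old and fresh dilutions on one plate, with and without preincubation, to separate the first two causes. If the gap remains, check that the paper used the same enzyme species and DFMO form (racemate or single enantiomer).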